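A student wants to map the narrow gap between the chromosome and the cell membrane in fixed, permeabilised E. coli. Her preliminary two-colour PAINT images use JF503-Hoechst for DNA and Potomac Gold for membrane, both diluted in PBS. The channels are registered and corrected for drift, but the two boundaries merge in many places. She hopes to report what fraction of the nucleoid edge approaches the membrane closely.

Such images are built from brief binding events, each located with an error roughly proportional to 1/√N for N photons. Dim events smear both boundaries and can make separate structures appear to touch.

Question 1. What should she change before scoring contacts?

She should reacquire in freshly made 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, brought to pH 8.0 after mixing. Both probes are brighter in it than in PBS, and the DNA channel's error should shrink by about a third.

Question 2. Why use a thiol when binding already produces blinking?

The purpose of the recipe is brightness. Hoechst probe events keep much the same length, so avoiding MEA for fear of dark states sacrifices photons needlessly. Which ingredient is responsible remains unproven.

Question 3. How should she validate and use the new data?

She should image the same cells identically in both buffers, separated by three washes, and compare photons, event lengths and nearest-neighbour precision before merging. She can then measure gaps, treating those comparable to the combined localisation and registration error as unresolved.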